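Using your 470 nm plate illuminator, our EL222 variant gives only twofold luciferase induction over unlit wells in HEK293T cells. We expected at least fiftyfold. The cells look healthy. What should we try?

My best bet is high background in the unlit wells, from stray light or too much DNA. Compare raw counts for reporter alone and reporter plus EL222, using one lit plate and a separate foil-wrapped plate. Include standard VP-EL222 if you have it.

1. If wrapping lowers the background, light is reaching your controls. Keep them on a separate plate, use black-walled wells and handle cells under red light after transfection.

2. If wrapped wells remain high, titrate the DNA. Try 5, 15 and 50 ng of EL222 plasmid against 10 and 40 ng of reporter per 96-well, topping up with empty vector. High counts with reporter alone point to a leaky promoter.

3. If lit counts are low, check the dose at the cell plane. Start around 1 mW/cm², cycling 20 seconds on and 60 seconds off for 12 to 24 hours from the day after transfection. Then vary the intensity threefold each way, checking that the medium stays at 37 °C.

4. If standard VP-EL222 works and yours doesn't, suspect the variant. Fast-recovering mutants need more frequent pulses, while slow ones are more sensitive to stray light. Check expression, the activation domain and the nuclear localisation signal.

If both fail, sequence the C120 reporter and check transfection with a constitutive luciferase. Add luciferin only at readout, since illumination can degrade it.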